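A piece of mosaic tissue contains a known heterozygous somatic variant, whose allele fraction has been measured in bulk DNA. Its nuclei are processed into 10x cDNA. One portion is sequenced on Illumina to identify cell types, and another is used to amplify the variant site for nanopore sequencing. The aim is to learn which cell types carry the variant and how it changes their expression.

Each captured transcript receives a barcode and a UMI. Pooled PCR and sequencing can recombine or misread these tags, creating apparent molecules that never existed. A consensus corrects bases without proving origin, which is a plausible but untested reason why barcode matching can greatly overcall mutants.

Illumina reads offer separate evidence of existence. So build a permissive set requiring only a valid barcode, and a strict set requiring the barcode and UMI pair to appear in the Illumina data for the target gene. In each, form quality-weighted UMI consensuses and combine them per nucleus.

Carriers make up twice the bulk allele fraction (VAF), and n molecules reveal a carrier with probability 1 − 0.5^n. The mutant fraction should therefore approach 2 × VAF × mean(1 − 0.5^n). A severalfold excess calls for tighter support thresholds.

Since a few false calls can invent a carrier lineage, identify carrier types from strict calls. Since strictness loses real molecules, compare expression within those types using permissive calls, checking that strict calls agree in direction. In cortical dysplasia, microglial carriage is disputed, so strict mutant microglia need a DNA check before removal.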